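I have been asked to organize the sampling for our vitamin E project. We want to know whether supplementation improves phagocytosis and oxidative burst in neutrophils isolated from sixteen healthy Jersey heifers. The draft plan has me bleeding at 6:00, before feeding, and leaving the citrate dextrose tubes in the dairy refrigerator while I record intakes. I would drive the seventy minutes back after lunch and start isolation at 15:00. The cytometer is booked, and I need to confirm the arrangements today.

That draft leaves the blood waiting nine hours. Neutrophils enter apoptosis even in the cold, and EDTA would do no better. I should expect viability around 80% by six hours and falling, with weaker burst, so I could be measuring storage damage.

I need isolation to start by 9:00. From those 180 minutes I subtract seventy for driving, twenty for packing and handover, and twenty as a margin, leaving seventy for bleeding. Bleeding just before I leave would put sampling after feeding, so I will request a driver, find a colleague to isolate and move the cytometer booking.

I will alternate treatments at the chute and log every tube's delay, since phagocytosis can shift even within three hours.

That limit rests on thin evidence, so I will first process paired tubes immediately and at my longest delay. Using a granulocyte marker and excluding only debris, I will divide the annexin V and propidium iodide double-negative neutrophils by all neutrophils, then count how many preparations reach 80%.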